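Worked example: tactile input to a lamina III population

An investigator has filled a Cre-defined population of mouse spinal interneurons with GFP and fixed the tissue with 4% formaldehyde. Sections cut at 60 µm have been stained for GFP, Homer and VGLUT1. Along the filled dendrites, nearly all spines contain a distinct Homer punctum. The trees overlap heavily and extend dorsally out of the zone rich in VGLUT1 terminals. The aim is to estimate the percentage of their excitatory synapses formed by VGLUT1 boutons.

The choice of postsynaptic marker depends on how it labels the cells being studied. In certain populations, notably mouse GRPR neurons, spines often lack detectable Homer although surrounding synapses are bright. Counts then run low, and a Cre-dependent PSD95-tagRFP vector is needed. In this example, the filled cells' own spines are consistently labelled. Conventional Homer counting is therefore appropriate, and the prepared sections can be used as they are.

1. Choose several regions in several sections from each animal. Record stacks through a 63×/1.4 objective at intervals of 0.3–0.5 µm, with Airyscan if available.
2. Display only GFP and Homer, so that the boutons cannot influence selection. Accept puncta that lie within filled spines or shafts.
3. Overlay a grid of 3 µm squares and select one punctum from each by a fixed rule, such as taking the one nearest a specified corner. Continue until each region has supplied at least 100.
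4. Display VGLUT1 and record whether each selected punctum is apposed to a labelled bouton.
5. Calculate the percentage for each mouse as 100 × apposed puncta ÷ selected puncta.
6. Match the claim to the territory sampled. If all regions lay within the VGLUT1-rich zone, the percentage describes that zone alone. To estimate the contribution to the whole tree, multiply it by the fraction of all the cells' Homer puncta that lie in the zone.

The last step matters because these dendrites also receive synapses outside the terminal zone, and leaving those out would exaggerate the VGLUT1 contribution. The result describes the population, since totals for individual neurons require sparser labelling and reconstruction. Inspect the spines afresh whenever the analysis moves to another cell type.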